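A hurried reader of a DNA mismatch repair assay would count every correctly sized fragment as repair. Yet the diagnostic enzyme can nick an unrepaired site, and a repair nuclease's nick opposite completes an identical break. Controls without that nuclease look clean. When two routes give one readout, a useful control must preserve the false route while blocking the true one.

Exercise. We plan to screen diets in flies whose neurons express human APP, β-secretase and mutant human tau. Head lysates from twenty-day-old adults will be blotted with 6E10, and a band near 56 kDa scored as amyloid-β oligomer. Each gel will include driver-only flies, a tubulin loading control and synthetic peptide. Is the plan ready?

Solution. The score depends on size alone to distinguish whatever the antibody detects, so coincident products will be summed. Driver-only flies resemble the nuclease-free tube, since they lose every human protein at once. A tau-dependent band would inflate the score, and diets that lower tau could become false hits.

One control is missing. Mouse brain expressing mutant human tau without human APP can give a 6E10 band near 55 kDa, perhaps tau itself. Evidence is scant and flies may differ, so check first. Run flies with the same driver, tau and β-secretase but no APP, confirming that they contain at least as much tau. A repair assay's background can be roughly subtracted, but this one cannot, because tau levels vary between lines. If these flies give the band, establish its identity before screening with it.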